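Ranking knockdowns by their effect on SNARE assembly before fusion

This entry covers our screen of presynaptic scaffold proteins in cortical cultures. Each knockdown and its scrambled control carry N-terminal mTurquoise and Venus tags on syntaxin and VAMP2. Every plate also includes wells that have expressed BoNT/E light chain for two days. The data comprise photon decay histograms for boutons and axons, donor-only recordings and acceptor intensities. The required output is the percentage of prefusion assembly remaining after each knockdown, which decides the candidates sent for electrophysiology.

Do not use the silenced boutons as zero. Cleaving SNAP-25 nearly eliminates post-fusion cis complexes, but syntaxin and VAMP2 remain about 15% bound in boutons. Subtracting that value removes a signal as large as the one being screened and leaves mostly a measure of cis complexes.

1. Fit two exponentials, near 0.5 and 3.5 ns. Unless the fit models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where T is the pulse interval and τ is that component's lifetime. The fast amplitude divided by the sum is A1, the bound fraction.
2. Compare cells at matched, near-endogenous acceptor levels, calibrated by immunostaining, because A1 rises roughly linearly with acceptor expression.
3. In unsilenced wells, calculate trans = A1(bouton) − A1(adjacent shaft). Cis complexes are about equally abundant in both places once equilibrated, so they cancel. Choose shafts without docked vesicles, and expect roughly 10–14% in controls.
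4. Cross-check with C-terminally tagged syntaxin and VAMP2, which report only cis complexes. Boutons and shafts should match, and total minus cis should agree with step 3.
5. Check the silenced wells against their untreated trans estimate. Expect hotspots at that level or several points higher, on shafts near background. This expectation does not apply to acute block or cleavage of a labelled partner.
6. Before rejecting a plate for residual hotspots, stain for intact SNAP-25 and check that the shaft signal has gone. A syntaxin/syntaxin pair should show negligible binding, which argues against crowding.
7. Rank candidates by 100 × trans(knockdown)/trans(scrambled), so that differences in accumulated cis complexes do not set the order.

The persistent signal probably reflects binary complexes promoted by the active zone, although tethering could contribute. Remeasure the expected values in each preparation, and leave conclusions about release readiness to the electrophysiology.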